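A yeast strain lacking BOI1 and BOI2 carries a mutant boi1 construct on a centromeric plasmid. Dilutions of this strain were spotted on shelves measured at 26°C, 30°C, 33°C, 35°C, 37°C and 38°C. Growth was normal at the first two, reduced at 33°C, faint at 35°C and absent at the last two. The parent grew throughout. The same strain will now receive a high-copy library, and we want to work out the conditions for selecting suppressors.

Select at 37°C, the lowest tested temperature at which this construct gives no growth while its parent stays healthy. That choice follows from how colonies arise on a selection plate.

Let N be the number of transformants, f the fraction carrying a working suppressor, and b(T) the chance that an unsuppressed cell forms a colony at temperature T. The expected count is:

colonies = N × f + N × (1 − f) × b(T)

Because f is small, the plate is informative only when b(T) is smaller still. Excess heat can also defeat real suppressors, so we want the mildest condition that removes the background.

Now consider what sets b(T). Heat weakens the mutant protein, but it also provokes cellular responses. When compensation outpaces damage, background falls and then rises again. This happens with some full-length boi1 alleles, which fail at 35°C and grow at 37°C, perhaps through increased PI(4,5)P2. Those alleles must be selected at 35°C.

Here, the strain to be transformed has already been measured across that range. Its growth declines steadily and stays absent at 38°C, so there is no recovery to avoid. Using 35°C would only admit faint background. The standard procedure therefore applies:

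1. Grow the strain at 26°C and transform it with the library, with empty vector in parallel.
2. Plate a small dilution at 26°C to estimate N.
3. Incubate the remainder at 37°C on medium that selects for the library plasmid.
4. Estimate b(T) by dividing the empty-vector colonies at 37°C by the number of empty-vector transformants plated there.
5. Pick library colonies that outgrow this control, and recover their plasmids.
6. Retransform the original mutant, keep plasmids that rescue again, and sequence their inserts. Set aside any carrying BOI1 or BOI2, which simply replace the missing function.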